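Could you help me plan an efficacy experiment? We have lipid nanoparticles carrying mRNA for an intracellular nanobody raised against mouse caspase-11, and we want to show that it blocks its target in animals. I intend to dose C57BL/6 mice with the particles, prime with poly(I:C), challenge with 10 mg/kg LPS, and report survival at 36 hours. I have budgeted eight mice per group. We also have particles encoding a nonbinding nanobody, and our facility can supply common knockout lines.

Settle the LPS dose before you use any particles. At 10 mg/kg, primed mice may still need TLR4 to die, even though poly(I:C) has already induced caspase-11. Anything in your formulation that dampens TLR4 signaling could then look like a working nanobody.

1. Obtain *Tlr4*−/− and *Casp11*−/− mice plus matched wild types. Inject poly(I:C) at 10 mg/kg intraperitoneally, wait seven hours, and follow with intraperitoneal ultrapure *E. coli* O111:B4 LPS in PBS. Keep Opti-MEM out of the syringe, as its insulin sensitizes mice to hypoglycemic death through TLR4 and complement.

2. Try several doses centered on 25 mg/kg. Little evidence stands behind that number, and your colony or lot may differ. Select the lowest at which *Tlr4*−/− animals reliably need humane euthanasia, then check that *Casp11*−/− animals still do better. Their advantage may look disappointing, but easing the challenge would bring the ambiguity back. If you cannot get both outcomes, use another readout.

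3. Extend monitoring beyond 48 hours. Wild types generally succumb by about 24, whereas a TLR4 knockout alive at 36 may simply be dying later.

4. Revise your numbers. Plan on roughly a quarter surviving even with caspase-11 deleted, and do not expect a selective nanobody to beat your concurrent knockouts. You would need around 25–30 mice per group for 80% power against zero survival. Use the pilot's survival times to size a log-rank test, and track body temperature.

5. Run active particles, nonbinding particles and vehicle in both wild-type and *Tlr4*−/− mice. Look above all for protection in the knockouts, because suppressing TLR4 can buy wild types time even at this dose. Pair the result with binding or enzyme measurements, since survival cannot distinguish caspase-11 from gasdermin D downstream.

Caspase-11 will account for only part of the lethality. Do not reuse this calibration with LPS priming, no priming or live bacteria.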